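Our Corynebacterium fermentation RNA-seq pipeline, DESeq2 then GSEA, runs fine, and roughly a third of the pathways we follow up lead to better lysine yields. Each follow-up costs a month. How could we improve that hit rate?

One in three is already respectable. The best gain is probably a cheap screen before each month-long follow-up, because expression alone can't tell you what limits yield. I'd work in this order.

1. Review past follow-ups. Check whether winners differed in sampling phase, effect size or closeness to lysine metabolism, treating patterns as hints if numbers are small.

2. Discount habitual responders, which can bury tightly constrained metabolic genes in a fold change ranking. If you can gather several hundred samples of your species across diverse conditions, estimate each gene's variability, corrected for mean expression. If absolute fold changes rise with it, regress it out, restore the signs and rerun GSEA. An unusual response may not predict yield, so see whether this would have ranked your winners higher than fold change or the Wald statistic before adopting it.

3. Favour candidates that track yield across strains and runs at matched fermentation phase, after accounting for growth rate.

4. Ask for a mechanism. Use a genome-scale model to check effects on NADPH, oxaloacetate supply and byproducts. Keep export and feedback inhibition on the list, since RNA-seq can miss both.

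5. Screen 20 to 50 genes in parallel by CRISPRi or plasmid overexpression, in triplicate deep-well or microbioreactor cultures. Measure lysine per glucose consumed, and include past winners and failures to confirm that the screen predicts fermenter performance.

If small cultures don't predict your process, use metabolite measurements or carbon-13 flux analysis on a few fermenter runs to locate the bottleneck. Keep an occasional slot for an unexplained candidate, as strict filtering favours what you already know.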